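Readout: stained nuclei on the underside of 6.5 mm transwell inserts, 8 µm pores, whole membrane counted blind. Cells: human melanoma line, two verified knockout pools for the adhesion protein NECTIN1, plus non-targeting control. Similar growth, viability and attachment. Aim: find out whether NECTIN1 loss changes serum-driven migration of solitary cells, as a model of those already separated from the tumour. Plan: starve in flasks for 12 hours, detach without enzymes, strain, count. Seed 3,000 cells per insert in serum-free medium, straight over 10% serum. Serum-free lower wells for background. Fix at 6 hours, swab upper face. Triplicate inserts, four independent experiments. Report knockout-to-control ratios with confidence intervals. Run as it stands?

I need the cells to be mostly solitary, the counts to reflect crossing, and enough nuclei to give a usable ratio.

NECTIN1 works largely at contacts between cells, so I should check whether these really are alone. A 6.5 mm membrane has an area of about 33 mm², giving 90 cells per mm², or one per 105 µm square. With random settling, only about one in ten would have a neighbour within 20 µm, and straining removes clumps. An effect that requires ongoing contact could be missed, but my question concerns cells that have already separated, so a null result would still answer it. Any influence of earlier contacts in the flask also fits that model.

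Next I need the counts to mean migration. Similar attachment and viability remove the obvious alternatives, and similar growth over just six hours leaves little room for differential division. Enzyme-free detachment avoids cleaving NECTIN1 from the controls, while two verified pools guard against a guide or clone peculiarity.

The serum is what I am taking most on trust. It will diffuse upwards, and cells at the pores will meet it early, so they won't stay starved. That would matter if I were asking about migration during deprivation, but the response to serum is what I want. Protein factors diffuse only a millimetre or two in six hours, so I expect a gradient to persist. I needn't separate directed movement from stimulated motility, since both count as serum-driven, and the serum-free wells will show any baseline difference.

Could the counts be too low? If only 5% cross, I get 150 nuclei per insert and 450 per triplicate, for about 5% counting error. Even 1% gives about 90 per triplicate. Counting the whole membrane removes field selection, and confidence intervals across the four independent experiments will show how large an effect remains plausible.

None of these concerns undermines the comparison I want, so I will run it as it stands.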